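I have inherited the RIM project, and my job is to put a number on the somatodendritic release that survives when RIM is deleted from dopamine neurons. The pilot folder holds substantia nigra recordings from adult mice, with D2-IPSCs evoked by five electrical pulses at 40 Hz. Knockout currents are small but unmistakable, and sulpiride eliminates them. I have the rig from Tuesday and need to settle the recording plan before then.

Sulpiride tells me the receptor, but not the source. My pulses also recruit norepinephrine axons, which keep their RIM. Their input would barely show in controls yet could supply about half the knockout current, so dividing the pilot amplitudes would exaggerate survival.

After baseline, I will give every slice of either genotype eight minutes of 1 µM UK14,304 to inhibit those axons through α2 receptors. Then I will check reversibility with 1 µM idazoxan. My estimate will be 100 × knockout mean / control mean, both measured in UK14,304.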